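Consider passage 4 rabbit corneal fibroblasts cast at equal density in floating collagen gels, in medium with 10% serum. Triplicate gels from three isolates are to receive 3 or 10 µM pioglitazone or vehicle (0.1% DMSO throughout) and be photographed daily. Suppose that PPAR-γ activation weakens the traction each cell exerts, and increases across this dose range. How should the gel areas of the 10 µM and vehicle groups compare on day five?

Your gels shrink as fibroblasts pull on and rearrange collagen, so weaker traction should leave a larger disc, provided that the drug reaches the cells and contraction has not run to its limit.

I would first ask whether pioglitazone or its solvent could simply kill cells, since fewer cells would also leave a larger gel. DMSO at 0.1% is usually well tolerated and is matched throughout. Pioglitazone at 3 to 10 µM is within the range ordinarily tolerated in culture, and serum lowers the free concentration further. Substantial killing is therefore unlikely, and it would not reverse the direction. A viable cell count at the end would help you attribute the size of the effect to traction per cell, particularly as slower proliferation could contribute.

Serum also does more than feed the cells. Its albumin binds pioglitazone, and the collagen and plastic may take up a little more. However, 10% serum contains only about a tenth of the albumin in plasma, so I would roughly expect free drug in the high nanomolar to low micromolar range at your top dose, enough to engage PPAR-γ. A small molecule also penetrates a hydrated gel within hours.

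Finally, serum stimulates contraction, and floating collagen offers little resistance, so vehicle gels may approach a plateau early and let treated gels narrow the gap. Erasing it would require both groups to reach the same compaction limit. That can happen with very dense seeding, but nothing you describe points to it, and compacted collagen increasingly resists weaker cells. Your daily photographs will show any convergence.

On day five, you should expect the 10 µM gels to have a larger area than the vehicle gels, with 3 µM probably in between. Both will probably have shrunk from their starting size, and the proportional difference may be clearest on an earlier day.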